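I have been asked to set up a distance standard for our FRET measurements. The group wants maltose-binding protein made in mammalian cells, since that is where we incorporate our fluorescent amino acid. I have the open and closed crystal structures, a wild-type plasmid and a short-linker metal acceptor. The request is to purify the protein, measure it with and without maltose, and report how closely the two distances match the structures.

Before ordering anything, I need to ask whether my buffer sample will really be open. With a wild-type pocket, this protein can come out of mammalian cells closed, apparently holding a host ligand through long washes and ion exchange. Maltose binds with only micromolar affinity and leaves quickly, but that tells me nothing about another ligand. I could end up measuring the closed state twice and missing the open distance by the entire motion, which is several ångströms.

My most important decision is therefore to put W340A into every construct. Weakening the pocket restores switching, but it also raises the maltose Kd from about 2 µM to 280 µM. Since occupancy = [L]/(Kd + [L]), 1 mM would give only 78%. I will plan on 10 mM, for 97%, and confirm the plateau by titrating the labeled mutant.

I want one pair across the cleft, which shortens on closure, and one behind the hinge, which lengthens. Maltose should push their efficiencies in opposite directions.

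In each state, I will divide donor fluorescence with acceptor by that without it. I will do the same for a control lacking the acceptor site, then calculate E = 1 − (sample ratio/control ratio). I will call the buffer state open only after seeing a saturable response of roughly the predicted size.

If the change is just a little small, distance heterogeneity may be compressing it. I can average E = 1/[1 + (r/R₀)⁶] over a Gaussian and solve for the mean, assuming a full width at half maximum of 8 Å and checking 6–9 Å.

The evidence for carryover is thin, and the ligand is unidentified, so I can check by running the wild type alongside. If the group insists on that pocket, I will try bacterial expression or refolding and demand the same switching test.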